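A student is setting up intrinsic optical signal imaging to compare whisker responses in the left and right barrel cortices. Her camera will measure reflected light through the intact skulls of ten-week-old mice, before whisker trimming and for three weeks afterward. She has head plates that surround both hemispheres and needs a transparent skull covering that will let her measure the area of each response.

**1. Which covering should she choose, and why?**

She should choose NOA61 optical adhesive beneath a coverslip. Because it hardens only under ultraviolet light, she can correct imperfections first. The usual cyanoacrylate and methacrylate cure unprompted, often leaving permanent opaque spots that would cut holes in her response maps.

**2. How should she apply it?**

Ten minutes after gluing the plate, she should dab NOA61 onto the center of the clean, dry bone, lower the glass and top up through the edge gaps. The decisive step is clearing every bubble under magnification. She then shields the eyes, applies UV just until the adhesive is solid, and caps the window. Pretreatment is unnecessary, since EDTA does not measurably reveal more vessels and the clarity from urea/detergent seldom lasts.

**3. How will she know it works?**

Evidence is sparse and experience elsewhere is mixed, so she should test it from surgery onward. Each week, she should divide obscured area by window area. Separately, she should mask the rim and artifacts in 530 nm images, apply Otsu thresholding and track the percentage of vessel pixels.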